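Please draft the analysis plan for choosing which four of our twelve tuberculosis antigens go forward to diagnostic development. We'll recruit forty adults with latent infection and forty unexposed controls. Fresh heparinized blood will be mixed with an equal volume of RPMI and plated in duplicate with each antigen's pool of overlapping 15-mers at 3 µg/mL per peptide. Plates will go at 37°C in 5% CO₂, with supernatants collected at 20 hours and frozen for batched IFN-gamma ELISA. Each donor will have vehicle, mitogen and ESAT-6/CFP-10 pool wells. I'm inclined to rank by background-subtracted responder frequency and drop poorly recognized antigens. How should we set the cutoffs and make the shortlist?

With forty infected donors, a responder frequency near 50% carries an uncertainty of about 15 percentage points either way. I can separate strong antigens from weak ones, but fourth and fifth place will probably be indistinguishable. Frequency alone could also promote an antigen shared with BCG or environmental mycobacteria, so the controls must count in the selection. Even zero responders among forty leaves room for a true rate of about 7%.

Could a good antigen look poor for technical reasons? Twenty hours in twofold diluted blood favors strong effector responses, but a practical diagnostic needs exactly those. Thirty wells per donor take only a few milliliters, and 3 µg/mL is roughly 2 µM per peptide, which should be ample. Solvent is closer to mattering. A 100-peptide pool totals 300 µg/mL, so a DMSO stock at 30 mg/mL total peptide would put 1% in the well, against 0.2% for a 20-peptide pool. That could suppress responses to the larger antigens, and subtracting background wouldn't restore them. I don't know our stock concentrations, so this is only a possibility, but it would distort the ranking directly.

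Before recruiting, I'll bring all pools and the vehicle to the same final DMSO, at most 0.3%, lyophilizing and redissolving pools if necessary. I'll average duplicates and exclude samples with vehicle above 400 pg/mL or mitogen less than 25 pg/mL above vehicle. A response will require at least twice the vehicle value and a net increase exceeding both 17.5 pg/mL and the ELISA's quantification limit, with these conventional-scale cutoffs fixed before unblinding. Antigens recognized by more than two of the forty controls will be dropped. I'll rank the rest by responder frequency in latent infection, report exact confidence intervals, and advance the top four, settling gaps of three donors or fewer by coverage of those with weak ESAT-6/CFP-10 responses and then by median net response.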